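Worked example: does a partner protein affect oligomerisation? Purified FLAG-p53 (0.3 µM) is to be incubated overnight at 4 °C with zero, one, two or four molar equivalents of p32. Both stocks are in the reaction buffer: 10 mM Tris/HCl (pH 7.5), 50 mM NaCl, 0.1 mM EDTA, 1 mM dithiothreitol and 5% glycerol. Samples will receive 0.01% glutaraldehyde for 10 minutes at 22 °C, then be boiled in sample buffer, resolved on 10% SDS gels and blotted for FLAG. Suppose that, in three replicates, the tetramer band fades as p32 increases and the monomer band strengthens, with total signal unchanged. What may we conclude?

The blot reports how much p53 becomes covalently linked, so the first question is whether p32 could simply be using up the glutaraldehyde. At 0.01%, the crosslinker is about 1 mM. Even four equivalents of p32 is only 1.2 µM, contributing roughly a few tens of micromolar lysine, which is far too little to matter. Tris does consume glutaraldehyde, but it is at 10 mM in every tube, and because both stocks are in reaction buffer, adding p32 changes neither Tris nor salt. It cannot generate the trend.

Could tetramers instead be disappearing into large complexes that fail to enter the gel or transfer? That would lower the total signal and would not strengthen the monomer band. Bound p32 could in principle shield the linking lysines on intact tetramers, but it would have to block most of the possible links without appreciably becoming crosslinked to p53 itself, which is the less likely explanation.

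You can reasonably conclude that p32 interferes with p53 tetramerisation in a dose-dependent manner under these purified conditions, shifting it towards smaller species. The experiment does not distinguish blocked assembly from disruption of existing tetramers, and the band ratios are relative measures because crosslinking is incomplete.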